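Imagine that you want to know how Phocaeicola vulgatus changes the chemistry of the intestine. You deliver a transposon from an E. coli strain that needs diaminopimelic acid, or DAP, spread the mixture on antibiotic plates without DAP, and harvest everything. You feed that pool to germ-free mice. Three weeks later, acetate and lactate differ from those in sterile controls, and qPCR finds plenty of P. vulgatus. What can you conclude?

So far, you know that something in the tube changed the mice. Your primers asked about just one species. Now think about the donor. It carries the transposon, so it usually tolerates the antibiotic, and withholding DAP does not always eliminate it. Any survivor able to grow finds an empty gut, where E. coli can reach about a billion cells per gram and make both of your metabolites. We don't know how common this is, so you check your own experiment.

Take the culture you actually fed them and plate it in air, which stops Phocaeicola, with and without DAP. Growth that needs DAP points to donor. Growth without DAP points to an escapee or contaminant.

Then, even with empty plates, examine the animals by shotgun sequencing or E. coli qPCR, beside germ-free samples, blanks and a donor spike. Verify positives with donor markers and culture, because dead cells leave DNA.

If the donor is there, you have a mixed exposure. Report both loads, and see whether pure P. vulgatus reproduces the differences.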